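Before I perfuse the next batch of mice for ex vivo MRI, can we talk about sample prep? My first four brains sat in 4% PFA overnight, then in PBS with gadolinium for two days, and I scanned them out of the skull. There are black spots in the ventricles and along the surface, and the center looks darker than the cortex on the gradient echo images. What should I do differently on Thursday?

The spots are most likely air, and the dark center incomplete gadolinium penetration. On Thursday, leave the brains in the skull and soak them longer.

Purge the line of bubbles, flush with about 20 to 30 mL of heparinized PBS, then perfuse a similar volume of 4% PFA, both containing 2 mM gadoteridol. Postfix overnight, then soak in PBS with 2 mM gadoteridol and 0.02% azide at 4°C for at least a week. Warm to room temperature and scan in Fomblin or Fluorinert, tapping bubbles free.

Round spots suggest air, while branching ones suggest blood and call for a better flush. Meanwhile, soak an old brain longer and rescan it. If the center stays dark, check a uniform phantom for coil falloff.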